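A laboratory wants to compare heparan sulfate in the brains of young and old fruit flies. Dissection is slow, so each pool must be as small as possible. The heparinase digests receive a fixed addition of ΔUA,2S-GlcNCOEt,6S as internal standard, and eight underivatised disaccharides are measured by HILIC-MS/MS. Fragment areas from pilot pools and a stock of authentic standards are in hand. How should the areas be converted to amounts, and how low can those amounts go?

Start with what makes a peak. An analyte amount x gives summed fragment area ax. A spike amount q gives its own area cq, but may also put area bq into the analyte's transitions. The measured ratio is therefore

R = (ax + bq)/(cq) = mx + b/c, where m = a/(cq).

Simple proportional calibration assumes b is zero. Otherwise, background exceeds real signal whenever x falls below bq/a, inflating that disaccharide's share in small pools. Expect b to matter most for ΔUA,2S-GlcNAc,6S, the standard's nearest relative. Its floor can be about an order of magnitude above the others, including the labile trisulfated species. Evidence for the size is sparse, so determine each term locally.

First, and most importantly, set x to zero. Ahead of concentrated standards, inject solvent and replicate spike-only blanks, reading every analyte's transitions. Then vary q. A background area that rises with q implicates the standard.

Next, try to reduce b. Retention and fragment ratios matching authentic analyte point to an impurity, calling for less spike, another lot or another standard. Retention matching the internal standard points to co-isolation or in-source products, calling for different isolation, fragments or gradient. Lower q as far as precise areas allow, and match its final concentration across samples and calibrants.

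Obtain m by fitting uncorrected R against amount, with several levels between 0.025 and 0.25 pmol. Inspect for a positive intercept or plateau. Subtraction removes the mean background but leaves its scatter, s, the standard deviation of R in spiked blanks. Detection thus requires about 3.3s/m and quantification 10s/m. Verify these with replicate low standards.

Subtracting the blank and dividing cancels m, giving the semi-quantitative single-point formula:

x = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank).

Use an equimolar calibrant well above background, and record blank-like signals as not detected. Reassess after changing lot, spike or instrument. If b proves negligible, examine sulfate loss, adducts, adsorption and matrix suppression.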